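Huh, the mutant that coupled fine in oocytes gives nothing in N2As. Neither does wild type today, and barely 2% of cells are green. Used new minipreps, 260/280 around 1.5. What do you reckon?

I reckon the transfection failed because of dirty minipreps. A ratio of 1.5 suggests contamination and an overestimated concentration, and with wild type failing too, this says nothing about your mutant.

1. Re-prep with an endotoxin-free midi kit, aiming for 1.8 to 1.9, and check the amount and identity with a digest.
2. Meanwhile, transfect a trusted GFP plasmid alongside the new preps. If only the trusted one works tomorrow, it's the DNA.
3. If both fail, use fresh reagent and low-passage N2As at 70 to 80% confluence, starting with 500 ng DNA per well of a 24-well plate.

Patch again once plenty of cells are green. If wild type then couples and the mutant doesn't, look for junctional plaques, since some mutants traffic in cool oocytes but fail at 37°C.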